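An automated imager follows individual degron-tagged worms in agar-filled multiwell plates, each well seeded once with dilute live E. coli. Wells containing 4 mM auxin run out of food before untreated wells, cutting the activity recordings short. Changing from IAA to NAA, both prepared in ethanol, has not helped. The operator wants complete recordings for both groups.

Either free acid in ethanol can limit bacterial growth at this dose. Try the potassium salt, K-NAA, dissolved in water, because formulation can matter even with an identical active ion. The evidence is sparse, so check equally seeded, worm-free wells containing plain agar, matched ethanol or each auxin. If food still differs, dispense equal amounts of concentrated bacteria.

Before converting the whole assay, record activity on both K-NAA and IAA, alongside solvent-only wells and untagged worms. Their phenotypes can diverge, neither is dependably better, and a faint response on one needs checking on the other.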